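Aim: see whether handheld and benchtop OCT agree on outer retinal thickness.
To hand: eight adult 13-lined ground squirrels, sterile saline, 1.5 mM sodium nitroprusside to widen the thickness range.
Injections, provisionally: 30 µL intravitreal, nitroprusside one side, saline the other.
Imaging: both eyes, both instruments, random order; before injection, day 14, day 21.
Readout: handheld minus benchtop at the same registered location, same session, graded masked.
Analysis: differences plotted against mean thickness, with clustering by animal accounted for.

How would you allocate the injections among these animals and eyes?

The comparison here is between two instruments looking at the same spot in the same session, so each eye is its own reference. The injections only have to supply a useful spread of thicknesses, which removes several worries I would have in a toxicity experiment. If nitroprusside slightly affected the fellow eye, or saline injection itself changed the retina, both instruments would still be measuring the same tissue. Separate untreated animals would therefore add little. Seasonal changes in these hibernators, and progression between days 14 and 21, drop out of a same-session difference for the same reason.

The likeliest route to a tidy but unhelpful result is an awkward lesion. Too little damage would leave a narrow range, while severe damage could erase the boundaries needed for grading. That is a real risk, but eight treated eyes seen at two stages give a reasonable chance of intermediate values, and I have no evidence here that another dose would do better. Splitting so few eyes among doses could just produce more nearly normal retinas. Treating both eyes would add damaged ones, but would risk blinding a strongly visual animal without adding independent subjects.

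Patchy thinning could turn a small positional mismatch into apparent disagreement, which is what the registration addresses. Random instrument order keeps corneal drying and time under anesthesia from consistently penalizing one device. The 30 µL volume may raise pressure briefly, but the first follow-up is two weeks later. Repeated measurements from paired eyes could overstate precision, and the analysis already accounts for clustering, although limits of agreement from eight animals will remain fairly uncertain.

The remaining choice is side. A handheld probe may be easier to align on one eye, and putting every lesion on that side would make an alignment effect resemble thickness-dependent bias. Balancing sides costs nothing.

I would keep the provisional scheme in all eight squirrels, randomly assigning four to nitroprusside in the right eye and four to nitroprusside in the left, with 30 µL of saline in each fellow eye.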